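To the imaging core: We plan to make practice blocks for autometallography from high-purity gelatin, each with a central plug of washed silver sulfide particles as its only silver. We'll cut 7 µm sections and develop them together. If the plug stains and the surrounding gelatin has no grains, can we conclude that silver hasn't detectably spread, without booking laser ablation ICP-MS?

Reply: You would be inferring an element's absence from a stain for certain compounds. That goes wrong when some of the element occurs in a form the stain can't recognise. In human locus ceruleus, for example, unstained tissue often shows silver by ablation, probably because the metal is held in compounds that don't develop.

That explanation needs a second form, and your blocks have none. Silver sulfide is practically insoluble and is exactly what autometallography detects, down to about ten molecules. Any particles that strayed would develop just as those in the plug do. Go ahead with staining alone, and report grain-free gelatin as showing no detectable spread.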